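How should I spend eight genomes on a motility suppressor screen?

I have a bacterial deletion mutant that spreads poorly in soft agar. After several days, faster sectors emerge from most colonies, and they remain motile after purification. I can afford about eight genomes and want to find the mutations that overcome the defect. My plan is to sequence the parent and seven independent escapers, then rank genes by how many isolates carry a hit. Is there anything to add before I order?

Give some of those slots to wild type that has been through the same selection. A few days in soft agar can select faster spreaders even from motile cells. Your escapers may therefore carry both a suppressor and a general adaptation. If adaptations concentrate in one gene while suppressors scatter, your ranking will put the wrong gene first.

1. Inoculate independent wild-type colonies alongside the mutant, matching medium, temperature, lighting and duration. Pick and purify their edges identically, even if you see no sectors.

2. Sequence the two unselected parents, four independent escapers and two independent wild-type edge isolates.

3. Remove each parent's variants from its descendants' lists, and remember to look for large deletions. Compare by gene, because the exact substitutions may differ. Mark genes hit in both backgrounds as probable assay adaptations.

4. Sort what remains by operon and pathway. Four genes hit once each can amount to one pathway hit four times. Favor changes that should oppose your defect, such as broken activators of a response that your deletion turns up.

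5. If a recurrent gene is still ambiguous, sequence just that gene in more independent wild-type edge isolates. The chance that n controls miss a gene mutated in a fraction f of lineages is (1 − f)^n. For f = 0.5, that is one in four with two controls and about 3% with five.

6. Test whether the escapers have corrected the underlying defect, for instance by making flagellin again. Rebuild the candidate and the shared mutation singly and together in the unselected mutant, and move the shared mutation into wild type. Score spreading early, before fresh suppressors arise.

Call them candidates until that last step is done. Evidence on how often this happens across species is thin, and your rebuilt strains may show that the shared mutation contributes too.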